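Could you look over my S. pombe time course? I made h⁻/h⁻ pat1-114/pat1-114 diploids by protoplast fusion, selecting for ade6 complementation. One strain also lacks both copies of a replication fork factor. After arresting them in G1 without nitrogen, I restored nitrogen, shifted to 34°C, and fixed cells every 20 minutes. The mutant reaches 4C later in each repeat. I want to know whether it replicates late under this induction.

Your existing strains can answer that. Diploids selected through ade6 cause trouble when they come from an ordinary h⁺ by h⁻ cross and starvation must trigger meiosis. Cells expressing a single mating type then linger at 2C, while others mate.

Yours are h⁻/h⁻, so they have no mating partners, and inactivating Pat1 bypasses the requirement for both mating types. Gate singlets as usual, confirm comparable G1 arrest, and compare the times at which half the cells reach 4C. Describe the difference as a replication delay in Pat1-induced meiosis.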